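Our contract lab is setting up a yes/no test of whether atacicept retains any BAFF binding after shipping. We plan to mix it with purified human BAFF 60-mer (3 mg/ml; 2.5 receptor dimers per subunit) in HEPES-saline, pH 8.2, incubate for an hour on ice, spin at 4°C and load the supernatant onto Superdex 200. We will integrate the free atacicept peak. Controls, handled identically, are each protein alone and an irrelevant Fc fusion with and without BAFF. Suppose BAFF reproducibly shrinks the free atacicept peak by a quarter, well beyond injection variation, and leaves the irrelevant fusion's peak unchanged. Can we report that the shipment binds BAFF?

The question is whether anything other than binding could remove free atacicept only when BAFF is present. Atacicept alone goes through the same incubation, spin and column, which accounts for its own aggregation and handling losses. The unchanged irrelevant fusion argues against dilution errors, general trapping by concentrated BAFF, or an interaction with Fc.

A dimeric receptor can cross-link a 60-mer into networks that pellet during the spin, so you may see little or no complex peak. That would matter if you were measuring the complex, but you are measuring free atacicept. Whether bound material pellets or elutes near the void, it has left the free peak because it bound BAFF, and the controls make nonspecific precipitation an unlikely alternative.

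Peak overlap is not a convincing explanation either. The 60-mer, at roughly a megadalton, elutes well ahead of atacicept. Any BAFF trimers eluting nearby would appear in the BAFF-only run and would add absorbance, making the depletion look smaller.

A quarter may sound modest, but atacicept is in excess. Each BAFF subunit provides one receptor site, so with 2.5 dimers per subunit, saturation would remove about 20% of the atacicept if both arms engaged and 40% if only one did. Your 25% falls within that range. The same excess means that a partly inactive shipment could give a similar result, so the assay cannot establish full potency, but you are asking only whether any binding remains.

There is little risk of a false positive here. Go ahead with the assay as designed and, given that result, report that the shipped atacicept retains BAFF binding.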